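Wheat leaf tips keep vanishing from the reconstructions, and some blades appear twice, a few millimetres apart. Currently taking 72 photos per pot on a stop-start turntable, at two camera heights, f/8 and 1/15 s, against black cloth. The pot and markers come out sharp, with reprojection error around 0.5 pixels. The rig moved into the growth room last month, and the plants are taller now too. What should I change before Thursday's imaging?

Most likely the growth room's airflow is moving the leaves between photos. Sharp markers and 0.5 pixel error suggest good alignment, but a blade that shifts gets reconstructed twice or discarded. I'd tackle the causes in this order:

1. Stop the draughts. Pause the fans if allowed, or enclose the rig on all sides and on top, with the cloth secured well clear of the leaves.

2. Let the plant settle. Taller wheat sways for longer after each turntable step, so reduce the acceleration and start with a five-second pause. Wedge the pot so it cannot rock.

3. Check the tips are still in frame and in focus. Longer leaves may now swing outside the depth of field. If they look soft when still, move back or use f/11 with more light, and raise the upper camera if needed.

To separate these, take ten photos a second apart with the turntable stationary and the fans on, then repeat with the plant sheltered. Flick through at full magnification. Tips that wander only in the first set point to airflow. Next, film one turntable step under shelter, time how long the tips take to stop, and set your pause a couple of seconds longer.

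If you can add diffuse light, aim for 1/60 s or faster, using ISO 400 to 800 if necessary. That reduces blur, although it won't cure movement between frames. Should the doubling persist, build a dense cloud from each camera height separately. Two clean but different plants mean the leaves shifted between passes, so shoot the passes back to back or use two cameras together. If only the tips are still missing, check that your masks aren't clipping them and set depth filtering to mild.

Before Thursday, run your tallest plant through the whole process and compare three blade lengths with a ruler. If it still fails, move the rig back to its old room and carry the pots there.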